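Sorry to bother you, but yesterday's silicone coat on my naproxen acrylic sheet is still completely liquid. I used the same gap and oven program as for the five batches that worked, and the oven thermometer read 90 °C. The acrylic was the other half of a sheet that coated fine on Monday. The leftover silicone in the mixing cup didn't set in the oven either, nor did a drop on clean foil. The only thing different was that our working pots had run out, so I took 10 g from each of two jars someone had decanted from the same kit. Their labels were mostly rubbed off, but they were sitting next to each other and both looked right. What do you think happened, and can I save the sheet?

Most likely both jars held the same part, so you mixed A with A or B with B. The two often look identical, but you need the catalyst in one and the crosslinker in the other. The failures in the cup and on foil show that the naproxen sheet isn't to blame, and your oven was at temperature. The other possibility is that a jar was contaminated with something that poisons the platinum catalyst, such as sulfur from latex gloves, amines or tin-cured silicone.

To find out, get clearly labeled A and B. Mix about 1 g from each jar with an equal amount of known A, and separately with known B, then cure all four on foil beside a known A plus B control. A jar that sets only with B contains A, and vice versa. One that sets with neither is contaminated or is something else. If the control also fails, open a new kit.

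The sheet is probably lost for release or stability work. More heat won't cure it, and spreading the missing part on top won't give you a uniform mix. The liquid may also have taken up some naproxen, and any residue could weaken the bond to a new coat. If you want it for handling or cutting practice, gently scrape off the silicone, blot with a lint-free wipe and recoat a corner, then rub it after curing to see whether it holds. Avoid solvents, which can swell the acrylic and extract drug.

For the real batch, use a fresh acrylic sheet and silicone from the original containers, with your usual gap and oven program. Before coating, cure a drop on foil, making a fresh mix afterwards if the wait uses up your working time. Take those two jars off the shelf now so nobody else gets caught, and ask whoever decanted them whether there is a second pair, since it may hold two lots of the other part.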